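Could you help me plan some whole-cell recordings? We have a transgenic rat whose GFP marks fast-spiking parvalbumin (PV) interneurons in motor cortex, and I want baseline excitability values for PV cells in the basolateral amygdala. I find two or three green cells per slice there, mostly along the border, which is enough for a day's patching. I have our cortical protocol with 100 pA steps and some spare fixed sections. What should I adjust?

First establish what those cells are. A transgene can label different subsets in different regions, so a few border cells may be another type altogether. The mouse G42 line, for example, marks fast-spiking cells in neocortex but high-resistance, adapting cells in piriform cortex. Your rat needs its own check.

Stain the spare sections for PV, and compare density, position and overlap with GFP.

Measure each cell's input resistance with a small pulse, then calculate step size as desired voltage change divided by resistance. At 450 MΩ, your 100 pA step would nominally move the membrane 45 mV, so start with 5–10 pA.

Patch green neocortical cells in the same slices. If they are fast-spiking, poor technique is unlikely to explain slow amygdala cells.

Record local PV cells too, identified by a validated Cre reporter or subsequent staining. Convert resistance, time constant, rheobase, half-width, maximum rate, adaptation, sag and interspike interval variability to z-scores, then cluster with Ward's method. If the green cells group separately, take your baseline from the confirmed PV cells.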